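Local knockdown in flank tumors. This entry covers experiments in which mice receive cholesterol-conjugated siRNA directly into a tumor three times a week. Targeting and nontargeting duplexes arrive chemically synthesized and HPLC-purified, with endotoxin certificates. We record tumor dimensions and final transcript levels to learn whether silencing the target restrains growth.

1. Confirm how the material was made, since this determines the cleanup. Plasmid grown in bacteria merits Triton X-114 extraction because kit purification can leave tumor-slowing immunostimulants that Limulus testing overlooks. Synthetic duplexes have no such bacterial source.
2. Dissolve the duplexes as supplied in sterile, endotoxin-free buffer. Extracting them would only waste material.
3. Dose the vehicle, nontargeting, and targeting groups on one schedule, so that handling is equal.
4. Judge growth and knockdown against the nontargeting duplex, which accounts for general effects of injecting RNA.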